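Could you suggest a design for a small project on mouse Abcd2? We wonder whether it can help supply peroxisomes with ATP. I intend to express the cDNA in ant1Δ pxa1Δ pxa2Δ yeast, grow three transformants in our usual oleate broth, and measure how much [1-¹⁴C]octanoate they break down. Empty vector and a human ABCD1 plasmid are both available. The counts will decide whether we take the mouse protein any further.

Add a parallel set of ethanol cultures. In this strain, human ABCD2 and ABCD3 increase octanoate breakdown when grown on ethanol and show no significant increase when grown on oleate. The mouse protein may behave similarly, so oleate alone could make you drop a working transporter.

Split each transformant between your oleate broth and a medium containing 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and the required supplements. Keep oleate and Tween 80 out of the latter. Treat both control strains likewise, and grow everything overnight at 28°C.

Assay the cultures together, comparing mouse Abcd2 with empty vector within each medium. ABCD1 will tell you that the assay works, but its success cannot tell you that a medium suits the mouse protein.

If neither medium gives a gain, check expression and peroxisomal targeting before abandoning the construct. If either does, keep that medium and go on to measure peroxisomal ATP in it, since oxidation reports ATP only indirectly.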